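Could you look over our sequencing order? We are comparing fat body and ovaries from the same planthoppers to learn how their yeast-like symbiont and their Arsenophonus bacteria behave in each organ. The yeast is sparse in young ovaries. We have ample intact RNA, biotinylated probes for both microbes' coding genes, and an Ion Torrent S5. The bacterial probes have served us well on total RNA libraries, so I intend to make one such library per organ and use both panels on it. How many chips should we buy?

What stands out is that your yeast is a eukaryote, while your confidence in total RNA comes from a bacterium. Bacterial capture can deliver around 90% coding reads from material that gives a eukaryote only 20-30%, with much of the remainder being multimapping rRNA. Selecting poly(A) RNA first brings the coding share to about half. The rRNA is already in the library before it reaches any sequencer. Evidence is limited and other labs report mixed outcomes, so test this before buying all the chips.

First, and most importantly, split each extract. Use a poly(A)-selected library for yeast capture and a total RNA library for Arsenophonus. You have enough material to avoid sharing, though any yeast transcripts without tails would need the unselected portion.

Second, match the probes to your counting annotation, as genes without probes will mostly vanish. Check them against microbial and planthopper rRNA, and drop coding annotations that overlap rRNA from the counts. Do not rely on this to stop carryover, whose cause is unknown.

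Third, divide the coding counts you want by the product of the target-mapped and coding fractions. For the latter, assume 0.9 for the bacterium and 0.45-0.55 for selected yeast, or 0.2-0.3 unselected, taking the lower values for ovaries. Supposing half the reads map to yeast, two million counts need 2 million / (0.5 × 0.45), or about nine million reads. Add a margin for duplicates, sum across libraries, and divide by your usable reads per chip.

Fourth, run the ovary sample with the least yeast. Align to all three organisms at once, keeping multimappers so that repeated rRNA loci remain visible. Measure the target-mapped, coding, multimapping, and rRNA fractions, and revise the order accordingly.

Finally, downsample the finished data to confirm that the number of detected genes plateaus in both organs.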